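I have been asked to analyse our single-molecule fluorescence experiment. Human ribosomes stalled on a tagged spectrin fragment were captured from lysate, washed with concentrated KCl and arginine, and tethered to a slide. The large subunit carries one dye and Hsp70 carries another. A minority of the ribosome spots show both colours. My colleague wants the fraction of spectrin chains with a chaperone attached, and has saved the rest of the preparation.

I must first find out what Hsp70 is touching, because a shared spot cannot distinguish spectrin from its ribosome. That wash can dislodge the 40S and may turn bridge proteins such as eL24 into chaperone substrates. Counting spots could then overstate chain binding.

I'll send the saved material for crosslinking mass spectrometry, using 1 mM DSBU at 25 °C for an hour in HEPES with 100 mM KCl, magnesium and no arginine. The search must cover spectrin, all ribosomal proteins and associated factors. I want the partners of Hsp70's substrate-binding domain and lid, plus spectrin links to uL29 to show that the chain reacts.

An untreated aliquot will give iBAQ abundances, which I'll divide by the large-subunit mean. Spectrin near one, little 40S and some eIF6 would suggest we are imaging split ribosomes. We should also image identically prepared unfolded and folded lengths.

I'll accept length-dependent colocalisation backed by spectrin contacts. Unchanging colocalisation with only ribosomal contacts gets labelled probable background. Support for this mechanism is slim, and links can be missed, so I'll request a mildly washed sample too.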